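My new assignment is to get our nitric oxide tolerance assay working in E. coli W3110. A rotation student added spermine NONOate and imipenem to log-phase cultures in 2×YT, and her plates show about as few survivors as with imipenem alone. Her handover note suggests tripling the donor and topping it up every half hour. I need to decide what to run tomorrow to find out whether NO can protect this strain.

I will change the medium first. In 2×YT, cells probably sustain their proton motive force despite NO, so imipenem still kills, and extra donor risks toxicity.

Tomorrow I will repeat her dose on log-phase cells grown and treated in minimal salts with 0.4% glucose, beside 2×YT. A nonlethal uncoupler dose, near 50 µM CCCP, will be my positive control. I will compare surviving fractions and check the still tentative explanation with DiSC3(5) after 15 minutes of NO. More protection and a larger fluorescence rise in glucose would support medium-dependent tolerance through depolarization.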